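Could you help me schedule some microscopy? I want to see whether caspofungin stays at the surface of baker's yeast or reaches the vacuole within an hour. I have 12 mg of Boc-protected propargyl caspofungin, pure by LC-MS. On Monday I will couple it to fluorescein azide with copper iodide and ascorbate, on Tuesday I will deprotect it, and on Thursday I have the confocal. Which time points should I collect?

Try 0, 15, 30 and 60 minutes, but add a copper ligand on Monday or you may have no probe. Even Boc-protected caspofungin can fail to couple, probably because its hydroxyls and amides trap copper.

Use 8 mM peptide in DMF under argon with two equivalents of azide. As starting guesses, add premixed copper(I) iodide and 2,2′-bipyridine (0.2 equivalents each) and sodium ascorbate (0.4). Evidence is thin and labs differ, so check LC-MS after two hours, warming to 60°C if conversion is slow. Confirm the summed alkyne and azide mass before committing to Thursday.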